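Can a gene matter before anyone turns it on? Bacteria carrying a mobile DNA element and a hyperactive enzyme that moves it can die out while the enzyme's gene is repressed. Probably a trickle of enzyme damages the plasmid or chromosome. When a product is potent, imperfect repression can be enough for a large effect.

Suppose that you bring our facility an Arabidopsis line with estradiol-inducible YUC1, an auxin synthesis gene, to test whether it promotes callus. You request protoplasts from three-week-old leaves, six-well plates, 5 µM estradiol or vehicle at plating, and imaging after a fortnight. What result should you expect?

Your vehicle wells, like those bacteria, hold a potent gene under imperfect control. Here, though, the trickle can help, lifting callus formation above wild type, while strong induction can lose that benefit. Expect a flat or apparently inhibitory result, even if the gene does promote callus.

Please send wild-type plants grown alongside your line. We will plate both at equal density and compare them untreated, with vehicle, and at 0.1, 1 and 5 µM estradiol, keeping DMSO at 0.1% in treated wells. Because induction shortly before division begins can outperform induction at plating, book both day 0 and day 4. That comes to 18 wells for each of three isolations.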